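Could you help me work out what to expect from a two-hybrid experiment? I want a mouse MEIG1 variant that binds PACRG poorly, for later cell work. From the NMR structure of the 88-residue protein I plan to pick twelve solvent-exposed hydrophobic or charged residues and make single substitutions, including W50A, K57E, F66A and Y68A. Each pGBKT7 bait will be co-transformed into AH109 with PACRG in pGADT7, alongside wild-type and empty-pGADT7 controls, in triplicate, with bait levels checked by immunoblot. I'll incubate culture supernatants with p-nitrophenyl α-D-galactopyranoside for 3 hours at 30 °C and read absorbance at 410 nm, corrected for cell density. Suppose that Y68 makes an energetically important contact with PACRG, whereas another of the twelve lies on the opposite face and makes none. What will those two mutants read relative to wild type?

In AH109, bait–prey binding drives MEL1, whose α-galactosidase is secreted, so your supernatant assay should report the interaction. Removing an important tyrosine contact might cost roughly 1–3 kcal/mol, or about five- to over a hundredfold in affinity, whereas changing an exposed residue on the far face should cost very little.

One concern is that saturation could hide the difference. The reporter would have to remain nearly fully driven despite that loss of affinity, which requires very tight binding or a large excess of the partners. That is more plausible for a marginal contact than for the one you describe. The colour reaction could also leave its linear range in three hours, but a dilution of the wild-type supernatant will show that.

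The other concern is that a substitution could destabilise this small protein, making even the far-face mutant look defective. It would have to remove much of the folded bait, which is uncommon for a single change at an exposed position. Your immunoblot should catch substantial degradation, although it cannot prove correct folding, and the empty-pGADT7 controls cover activation by the bait alone.

I would therefore expect Y68A to read well below wild type, possibly close to the empty-vector background, and the opposite-face mutant to read about the same as wild type, with similar bait levels for all three. The signal will rank the variants, but its percentage drop will not translate directly into a change in Kd. Grow the cultures in medium lacking only leucine and tryptophan so that weak binders are not selected against, and use the usual carbonate stop to develop the nitrophenolate colour. A low reading with normal bait expression would make Y68A a good candidate for your cell work.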